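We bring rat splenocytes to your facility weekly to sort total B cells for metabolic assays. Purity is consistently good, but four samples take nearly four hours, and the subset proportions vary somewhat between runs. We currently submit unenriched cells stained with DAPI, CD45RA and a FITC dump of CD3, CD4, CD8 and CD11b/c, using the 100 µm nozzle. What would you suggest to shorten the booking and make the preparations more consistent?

I'd take CD4 out of the dump and pre-enrich magnetically. Deplete with biotinylated anti-CD3 and streptavidin beads, adding CD11b/c once you've confirmed it spares your B cell subsets. As B cells are already roughly 40 to 50% of splenocytes, expect at best about a halving of sort time.

CD3 already excludes your T cells, and most rat marginal zone B cells carry CD4, at levels from dim to as bright as T cells. Your dump could be discarding half or more of them, and small shifts in that gate would change their recovery while purity stayed excellent. Check your old files for CD45RA-positive singlets in or straddling the dump, then stain one sample with CD4 in its own channel alongside IgM and IgD, looking at the IgM-high, IgD-low cells. Check any commercial enrichment cocktail for CD4 too. Restoring these cells may shift your metabolic readings, so make the change between experimental series.

Keep the 100 µm nozzle, which is gentler for metabolic work. Bring cells freshly filtered at about 15 to 20 million per ml in buffer with 2% FBS and 1 mM EDTA, run at around 6,000 to 8,000 events per second, and stop at the number your assay needs.

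For consistency, match animal age and sex, fix the antibody-to-cell ratio, rotate sample order and rest all samples equally before assaying. Record subset proportions before and after sorting to separate animal variation from processing losses. If beads alone give adequate purity, you could skip the sorter entirely.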